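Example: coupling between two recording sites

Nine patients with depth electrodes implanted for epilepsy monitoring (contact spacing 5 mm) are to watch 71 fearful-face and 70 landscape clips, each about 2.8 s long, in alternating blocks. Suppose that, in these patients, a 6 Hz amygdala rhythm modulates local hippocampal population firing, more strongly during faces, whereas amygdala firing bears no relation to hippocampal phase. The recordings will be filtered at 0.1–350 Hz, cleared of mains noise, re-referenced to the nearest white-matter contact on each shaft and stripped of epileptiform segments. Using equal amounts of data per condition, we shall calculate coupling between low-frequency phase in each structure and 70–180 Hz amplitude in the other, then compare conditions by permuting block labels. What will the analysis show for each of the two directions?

Amplitude at 70–180 Hz tracks population firing near a contact, so hippocampal firing paced by the amygdala will appear as an amplitude envelope that follows amygdala phase. Eye muscles also generate activity in this band, and people scan faces and landscapes differently. Could that create the coupling? Such contamination is strongest near the temporal pole and with distant references. At these deeper sites, it reaches a contact and its nearby white-matter reference almost equally and largely cancels. To mimic the effect, the small residue would have to follow amygdala phase and favour the hippocampus, although the amygdala lies closer to the orbit. That is unlikely to change the result.

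Equal data lengths keep the estimates' bias comparable, and permuting whole blocks respects the dependence between neighbouring clips. Coupling of amygdala phase to hippocampal high-gamma amplitude should therefore peak near 6 Hz and be stronger for faces than for landscapes. Coupling of hippocampal phase to amygdala amplitude should stay around chance, with no reliable difference between conditions.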